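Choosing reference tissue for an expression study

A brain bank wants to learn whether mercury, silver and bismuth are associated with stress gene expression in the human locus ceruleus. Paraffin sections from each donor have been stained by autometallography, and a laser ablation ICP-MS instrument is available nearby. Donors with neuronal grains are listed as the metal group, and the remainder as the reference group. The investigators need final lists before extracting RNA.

Obtain elemental maps for every donor before assigning anyone to the reference group. Although the stain responds to minute deposits, they must be reactive and inorganic. Ablation needs more metal but accepts any form, and form probably matters more here. Allow for losing half or more of the proposed reference donors, mostly because of silver. Leaving them in could hide a real difference in expression.

Map silver-107, mercury-201 and bismuth-209 on an adjacent section from the same side, and score without seeing the stain. Reserve the reference group for donors negative by both techniques, labelled "metal undetected". Stained donors with blank maps do not qualify, since their deposits may lie below the ablation limit.

A silver subgroup defined by grains needs a further test, because a mapped element need not be the one that stained. Restain a neighbouring section after removing silver with potassium cyanide, under local safety rules. Grain loss supports silver, and persistence indicates mercury or bismuth.

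The expected loss rests on little evidence, mainly from donors with multiple sclerosis, so count your own double negatives before ordering sequencing.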